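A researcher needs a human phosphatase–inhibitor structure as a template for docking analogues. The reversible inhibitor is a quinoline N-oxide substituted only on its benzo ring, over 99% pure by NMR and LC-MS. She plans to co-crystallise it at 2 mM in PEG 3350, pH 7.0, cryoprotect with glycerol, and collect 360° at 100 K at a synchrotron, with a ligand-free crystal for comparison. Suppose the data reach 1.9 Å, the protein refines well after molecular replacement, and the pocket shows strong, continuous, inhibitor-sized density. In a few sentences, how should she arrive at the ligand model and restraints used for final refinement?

Ordinarily she would generate restraints from the inhibitor's chemical description, fit it into difference density and refine. That assumes the molecule in the crystal is the one in the vial, which deserves examination here.

A buffer component is an unlikely impostor. Glycerol and PEG do not readily mimic a flat, substituted bicycle, and the ligand-free crystal shows what otherwise occupies the pocket. A synthetic impurity is also unlikely at this purity, unless it binds far more tightly than the inhibitor. Model bias should be small provided the protein is refined before any ligand is added.

Chemical change after the purity measurement is harder to dismiss. Quinoline N-oxides are photoreactive, and in water those with a free 2-position can rearrange to 2-quinolones. This compound has an unsubstituted pyridine ring and may spend days in aqueous drops exposed to room and microscope light. The product has the same mass and nearly the same outline, so strong, inhibitor-sized density would fit either. Loss of the oxygen through reduction during X-ray exposure is a related possibility. The distinction matters for docking, because rearrangement replaces the N-oxide acceptor with an NH donor and puts a carbonyl on the neighbouring atom.

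Her planned data can probably settle this. An oxygen on N1 and one on C2 lie more than 2 Å apart, which should be distinguishable at 1.9 Å once the benzo substituents fix the ring's orientation. Imposing N-oxide restraints at the outset could instead disguise the mismatch as a slightly shifted pose or a high B factor.

So she should first fit the substituted quinoline without that oxygen and let the difference peak, supported by hydrogen-bonding partners, locate it. She should then generate final restraints for the species observed: the N-oxide for a peak at N1, or the NH lactam for a peak at C2, treating absent or split density as possible reduction or a mixture. Conversion is only a risk, but I am quite sure this order is sounder.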